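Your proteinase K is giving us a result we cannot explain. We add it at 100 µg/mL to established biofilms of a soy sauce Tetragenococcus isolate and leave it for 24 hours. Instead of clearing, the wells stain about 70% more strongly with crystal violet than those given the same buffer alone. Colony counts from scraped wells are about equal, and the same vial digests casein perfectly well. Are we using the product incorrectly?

Nothing you describe suggests misuse: the dose is standard, and the casein result shows the enzyme is active. Proteinase K can increase staining of an established film, and your equal counts suggest more dye bound per cell. The mechanism is uncertain, so I would check these possibilities, in order:

- Cutting surface proteins may loosen cells without detaching them, leaving a more open layer that takes up more dye. Photograph stained wells before eluting to look for wider coverage. Tetragenococcus also grows in clusters, so colony counts can hide extra cells. Compare both treatments microscopically after identical washes.
- Over 24 hours, released peptides may feed the film or stimulate matrix production. A shorter treatment should reduce this.
- Additives in the enzyme preparation, such as calcium or glycerol, may encourage attachment, and any SDS can bind crystal violet. Match them in your control.

On one plate, compare buffer, active enzyme and enzyme heated at 95 °C for 15 minutes, at both 2 and 24 hours. Confirm inactivation on casein, and include cell-free enzyme wells to check background.

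An increase with active enzyme alone implicates proteolysis, with an early rise favouring surface changes and a late one suggesting slow loosening or a biological response. An increase with both preparations points to added protein or additives.

If removal is your goal, try 100 µg/mL DNase I in wells without protease, as extracellular DNA may be the scaffold. It can work even in salty spent medium. You can also try 10 mM sodium periodate for polysaccharide, but it too can raise staining, so confirm the result microscopically.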